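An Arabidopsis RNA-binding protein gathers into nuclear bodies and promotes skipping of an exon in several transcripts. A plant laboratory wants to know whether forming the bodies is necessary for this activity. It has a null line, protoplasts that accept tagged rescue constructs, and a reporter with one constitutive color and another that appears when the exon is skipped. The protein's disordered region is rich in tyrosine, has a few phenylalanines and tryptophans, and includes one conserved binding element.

Start from what produces the signal. Both colors scale with reporter delivery, so their ratio tracks skipping. That ratio depends on protein abundance, on any contribution from condensation, and on other contacts the protein makes.

At matched abundance, a simple model gives a mutant's activity relative to wild type as A = C × B. Here C is the fraction retained after any loss of condensation, and B is the fraction retained after damage to other functions. The question concerns C, but the assay gives only the product. A low A therefore settles nothing. A noncondensing mutant with A near one implies that C is also near one, provided the mutation has not enhanced something else.

The design must therefore keep B high. Sparing the known binding element is insufficient, because aromatics elsewhere can also work in splicing. TDP43's two flanking tryptophans do, although its droplets form without them. Each unnecessary substitution risks lowering B and making condensation look essential. The procedure follows from this.

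1. Count each aromatic type outside the binding element. Change only the commonest, here tyrosine, to serine, and extend the substitution only if condensation persists.

2. Mutate the phenylalanines and tryptophans separately. Lost activity with intact condensation points to a fall in B.

3. Score bodies at matched nuclear concentrations. If they are too small, screen with a fluorescent protein replacing the RNA-binding domains.

4. Confirm with purified full-length protein, with and without RNA, through and above physiological concentrations.

5. Plot each cell's skipping-to-constitutive ratio against tag abundance. Calibrate with wild type, a disordered-region deletion and an RNA-binding deletion.

6. Check endogenous transcripts in stable lines near native expression, where defects may differ.

The supporting evidence comes from TDP43 in one cell line, so these tests must establish which type is dispensable in the plant protein. Even full rescue leaves submicroscopic assemblies possible.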